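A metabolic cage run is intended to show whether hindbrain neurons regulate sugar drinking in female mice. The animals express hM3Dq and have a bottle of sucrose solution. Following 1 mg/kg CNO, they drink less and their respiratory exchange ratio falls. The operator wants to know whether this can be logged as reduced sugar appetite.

General metabolic suppression could explain both readings. Intense hindbrain activation can leave mice in a torpor-like condition, consuming little and depending on fat. Repeat the run, including vehicle and stepping CNO down through 0.3 and 0.1 to 0.03 mg/kg. Follow hourly energy expenditure, and check body temperature at baseline, 2 hours and 24 hours. Judge sucrose intake at the lowest active dose that disturbs neither measure. These amounts derive from one circuit in males, so verify them in your females. Meanwhile, log the dose and reductions, noting that torpor-like suppression remains possible.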